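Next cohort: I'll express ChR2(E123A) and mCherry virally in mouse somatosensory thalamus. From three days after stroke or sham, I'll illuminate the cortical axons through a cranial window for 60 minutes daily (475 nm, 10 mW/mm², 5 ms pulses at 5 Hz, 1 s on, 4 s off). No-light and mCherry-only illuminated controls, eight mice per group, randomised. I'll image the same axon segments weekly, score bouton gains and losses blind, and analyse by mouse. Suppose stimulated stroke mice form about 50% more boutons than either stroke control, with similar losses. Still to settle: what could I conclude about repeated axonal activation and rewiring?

From the axon's point of view, each session consists of five brief flashes 200 ms apart, then four seconds of darkness, repeated 720 times. That makes 3,600 pulses and only 18 seconds of light in the hour.

One concern is that the response fades. ChR2(E123A) closes within milliseconds, so each pulse is a separate event. Some desensitisation will accumulate, but the dark intervals allow partial recovery, and the current should settle at a plateau. An average of one spike per second is a light load for a thalamic axon. Its synapses will depress within each train and largely recover between trains. Injured axons may miss pulses, but fading would have to be nearly complete to abolish the stimulus, and it would shrink a group difference rather than create one. It limits only claims about the exact number of spikes delivered.

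A second concern is that the tissue responds to light itself. Mean irradiance is about 0.05 mW/mm², far too little for appreciable heating, and the illuminated mCherry mice experience the same exposure. The no-light mice cover the burden of expressing the opsin. Neither explains an increase over both controls. Weekly imaging also records structure accumulated over days, so the axon need not still be activated when measured.

The supposed result would therefore support the conclusion that repeated optogenetic activation of thalamocortical axons increases bouton formation after stroke by about half, without a detectable change in elimination, shifting the balance towards net gain. Because spikes can travel back to the thalamus and recruit cortical circuits, the effect belongs to activating this pathway and need not be confined to each stimulated axon. Whether it is specific to stroke depends on comparing the stimulation effect in stroke and sham mice. Whether the new boutons form lasting, functional synapses or improve recovery would need persistence, physiological and behavioural measurements.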